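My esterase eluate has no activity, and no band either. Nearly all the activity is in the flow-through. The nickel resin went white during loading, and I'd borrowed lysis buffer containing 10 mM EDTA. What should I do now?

The EDTA almost certainly stripped the nickel off your resin, which is why it went white, and left the His tag nothing to bind. Your esterase is still active in the flow-through, so keep that cold and purify from it.

Before reloading, remove the EDTA and the nickel it carried off. Dialyse at 4 °C against 50 to 100 volumes of binding buffer, such as 50 mM Tris pH 8.0, 300 mM NaCl and 10 mM imidazole, with two changes, one overnight. A desalting column is quicker for a small volume. Dilution is less reliable, since ordinary nickel resins tolerate only about 1 mM EDTA. Leave out PMSF and AEBSF, which can permanently inactivate serine esterases.

Meanwhile, get fresh resin or recharge the old batch. Wash it with five column volumes of water, apply two volumes of 100 mM nickel sulfate, then rinse with five to ten volumes each of water and binding buffer. It should be blue again. Collect the washings as nickel waste.

Spin the dialysed sample and test a little first by mixing 0.5 mL with 50 µL of resin for 30 minutes. If most of the activity leaves the supernatant, load the rest, wash with 20 mM imidazole and elute with 250 mM, keeping every fraction. If you assay with a p-nitrophenyl ester, include a matching buffer blank, because imidazole hydrolyses these substrates by itself.

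If the activity still stays unbound and the resin stays blue, run an anti-His blot. A band of the right size suggests a buried tag, so try longer binding without imidazole, or rescue this batch by ion exchange and move the tag later. No band suggests a lost tag or activity from a host esterase, which an empty-vector lysate will reveal.

For the next prep, lyse directly in binding buffer and check that any inhibitor cocktail is EDTA-free and spares your enzyme.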